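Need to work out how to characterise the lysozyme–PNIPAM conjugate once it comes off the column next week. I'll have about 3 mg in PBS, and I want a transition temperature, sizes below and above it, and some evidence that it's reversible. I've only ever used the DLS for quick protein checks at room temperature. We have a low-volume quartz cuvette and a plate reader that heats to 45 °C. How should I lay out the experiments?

I'd do all three in the DLS with the quartz cuvette, which should take under 1 mg. Prepare 0.5 mg/mL in PBS, filter it cold through a low-binding 0.22 µm filter, and cap the cuvette. Select PBS as the dispersant, with viscosity following temperature.

First, ramp from 20 to 45 °C in 1 °C steps, with three minutes of equilibration and three readings each. Report the onset of rising scattering, using the attenuation-corrected count rate, as the transition. Expect roughly 28 to 35 °C.

Take sizes from direct jumps, since slow heating gives larger aggregates. With a fresh aliquot, alternate between 20 and 40 °C three times, preheating the holder and allowing at least twenty minutes cold. Read at a fixed, short time, say two minutes, because aggregates can keep growing for hours in PBS. Recovery of the cold size and count rate shows reversibility. If they don't recover, refrigerate overnight or longer and recheck. Expect a size increase when hot, as the collapsed chains associate. Report concentration, buffer, heating rate and time spent hot, since all affect it. If the sample turns milky or keeps growing, dilute to 0.1 mg/mL and compare with an aliquot exchanged into water. Repeat on two more aliquots.

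The plate reader is better for comparing cloud points across concentrations. Read 100 µL sealed wells at 500 nm, and check the actual well temperature, which can lag.

Before next week, rehearse with free PNIPAM and plain lysozyme, which also gives you your controls. Unconjugated polymer clouds too, so pool fractions that exclude it.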